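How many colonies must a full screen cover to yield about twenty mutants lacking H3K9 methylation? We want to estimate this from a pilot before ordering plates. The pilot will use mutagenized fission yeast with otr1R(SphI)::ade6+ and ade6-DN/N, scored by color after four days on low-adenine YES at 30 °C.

Expected yield is N × f × p, for N colonies, mutant frequency f and picking probability p. Complete loss looks pink with this deletion, though paler with ade6-m210, so picking whites drives p toward zero. Whiter colonies need not have lost more heterochromatin.

Since results differ between labs, check clr4∆ carrying your allele and pick its shade, banking whiter colonies separately. Verify by reporter RT-qPCR, then H3K9me2 ChIP. With k verified mutants among n pilot colonies, k/n estimates f × p. Assuming the full screen behaves like the pilot, plate 20n/k colonies.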